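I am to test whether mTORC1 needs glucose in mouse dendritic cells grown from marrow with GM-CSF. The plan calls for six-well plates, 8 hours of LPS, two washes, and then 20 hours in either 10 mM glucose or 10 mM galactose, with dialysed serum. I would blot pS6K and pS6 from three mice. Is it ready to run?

The obvious worry is stray glucose, but the washes and dialysed serum dispose of that. What bothers me more is that I remove one supply, provide another, and read only an endpoint. If a second route can sustain that endpoint, the first will seem unnecessary. Golgi export behaves this way: disable the sorting factor AP-1 and cargo still leaves on time, escaping through tubules that depend on microtubules.

My escape route would be respiration. In galactose, these cells are known to stop making the nitric oxide that blocks it. Their mitochondria supply ATP, the energy sensor AMPK stays off, and mTORC1 stays on. I would see matching bands and wrongly call mTORC1 indifferent to glucose.

So the plan needs changing, because swapping in galactose is not equivalent to lowering glucose. I will add arms at 5, 2, 1 and 0 mM glucose with no substitute sugar, plus 20 nM rapamycin to define the off signal. I will also blot pACC for AMPK activity, and confirm that it rises as pS6K falls while the cells remain viable.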